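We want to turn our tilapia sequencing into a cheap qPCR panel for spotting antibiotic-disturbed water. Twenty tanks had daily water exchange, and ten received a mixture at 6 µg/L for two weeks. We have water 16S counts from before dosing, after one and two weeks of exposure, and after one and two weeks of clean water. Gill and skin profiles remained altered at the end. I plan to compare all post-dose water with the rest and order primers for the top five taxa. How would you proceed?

Establish which dates contain disturbed water before ranking any taxa. At low doses, water may take two weeks to diverge clearly, then lose the difference within a week of washout while the fish remain altered. As many as three of your four post-dose dates could resemble controls. Pooling them would dilute real markers and could favour taxa that merely happen to live in particular tanks.

1. Put three tanks from each group aside, and make all choices with the other fourteen.
2. Subsample to equal read depth and calculate Bray–Curtis dissimilarities. Begin with the final exposure day, where a contrast is likeliest, then examine baseline and the remaining dates.
3. Run PERMANOVA within each date, permuting whole tanks. Always use that day's controls, since undosed water changes over time. R² is the treatment sum of squares divided by the total, and averages 1/(n−1) by chance, about 0.08 here. Read it alongside p.
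4. Compare treated-to-control distances with control-to-control and baseline distances. Mark treated sets disturbed only where there is excess divergence. Baselines and controls are undisturbed. The first exposure week starts as uncertain, and washout starts as "no detectable disturbance" unless this check shows otherwise. Omit ambiguous sets and retain dosing history as its own variable.
5. Rank taxa by how strongly and consistently they differ from same-day controls on confirmed dates. Discard candidates that already separated the groups at baseline.
6. Combine your five candidates into a score, and check that it rises during exposure and falls after washout in the reserved tanks. Then order primers and repeat that check by qPCR.

The timing is supported by little evidence, and small experiments can miss a residual shift, so keep any washout date that really does diverge. Recheck the panel for ponds, recirculating systems, therapeutic doses or persistent residues. Tell users that a negative result establishes neither an unexposed tank nor recovered tilapia.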